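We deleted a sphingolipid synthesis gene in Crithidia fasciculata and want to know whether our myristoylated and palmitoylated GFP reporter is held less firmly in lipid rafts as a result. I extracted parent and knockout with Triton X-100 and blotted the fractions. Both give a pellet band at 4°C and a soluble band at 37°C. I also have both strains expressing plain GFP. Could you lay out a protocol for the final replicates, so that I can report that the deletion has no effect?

Add an extraction at about 20°C and make that your main comparison before reporting anything. Cold Triton leaves even loosely associated protein in the pellet, and warm Triton releases even firmly associated protein, so your blots could conceal a large defect. In between, a weakened association can fail while a normal one holds.

1. Pilot the parent alone at several temperatures, such as 15, 20, 25 and 30°C. Support for 20°C itself is thin, so choose the point where your reporter just starts to dissolve. Fix temperature and timing before testing the knockout.
2. Grow both strains, with reporter or plain GFP, to mid-log phase. Wash aliquots for 4°C, your chosen temperature and 37°C.
3. Resuspend at 10⁷ cells/mL in 150 µL of 1% Triton X-100 in PBS, already at temperature. Incubate for 10 minutes. Keep the middle samples in a controlled block, since drift there can change the answer.
4. Spin at 1,000 × g for 5 minutes. Keep the supernatant, and resuspend the pellet in 150 µL of extraction buffer.
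5. Clear the supernatant at 17,000 × g for 10 minutes at its extraction temperature. This is the soluble fraction.
6. Add 50 µL of 4× sample buffer to each fraction, heat at 95°C for 5 minutes, and blot 35 µL.
7. Subtract background and calculate pellet/soluble ratios. Compare the strains at the middle temperature by Welch's t-test, using at least three biological replicates.

Plain GFP must remain soluble throughout, or you should suspect incomplete lysis or carryover. The parent's reporter must still pellet in the cold and dissolve at 37°C.

A lower knockout ratio only at the middle temperature means association is weakened but not abolished. It won't distinguish altered lipids from changed anchoring proteins or reduced acylation. Confirm membrane localization by microscopy, and describe detergent resistance as a proxy for rafts.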